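Choosing PVA for cholesteric shells that will be heated past clearing

Short-pitch cholesteric liquid crystal shells in 5 wt% polyvinyl alcohol (PVA) that is 80–89% hydrolyzed survive heating, then burst within seconds of cooling from isotropic back to cholesteric. That range includes the usual 87–89% grade. With 98% or 99+% hydrolyzed PVA, the shells stay intact. The outcome follows hydrolysis at both low and high molar mass.

To take shells through clearing and back, use 5 wt% PVA in both aqueous phases, either 98% hydrolyzed (13–23 kg/mol) or 99+% (85–124 kg/mol), dissolved in hot water. Measure your mixture's clearing range. Produce the shells while cholesteric, warming if needed to about 10 °C below clearing, and anneal for about 12 hours at the production temperature. For a mixture that starts clearing near 48.5 °C, a workable starting program is 5 °C/min to 43 °C, 1 °C/min to 45 °C, 0.3 °C/min to 50 °C, then 3 °C/min down to 25 °C. Expect the reflection color to return, but with an irregular texture.

High hydrolysis also largely or entirely suppresses the focal conic domains that form near clearing. When you want those domains, use 5 wt% of 87–89% hydrolyzed PVA, or 1 wt% Pluronic F-127 or F-108, and stay below clearing.

One possible explanation for rupture is that PVA's residual acetate groups mix into the isotropic shell and are expelled as order returns, leaving unprotected patches. Elastic stress from an anchoring change is another. The choice of grade holds either way.

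For a different system, heat a small sample until fully isotropic, cool at your planned rate, and count intact shells before and after. Keep your grade if they survive; otherwise repeat with 98+% PVA of matched molar mass and concentration, and if both fail, avoid clearing or vary the concentration and ramp.

This rupture is established for 6OCB-1-ene/RM257/S5011 mixtures with or without 6 wt% HDDA, and protection by high hydrolysis for the version with HDDA. The more common 1 wt% PVA might cause less rupture but is untested, as are intermediate grades, other liquid crystals, other cooling rates and repeated cycles, so treat survival there as unknown. Both partially and highly hydrolyzed grades work for shells made and kept cholesteric.

Choose the grade by the planned thermal history, and default to at least 98% hydrolyzed PVA for cholesteric shells that must return from the isotropic phase.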